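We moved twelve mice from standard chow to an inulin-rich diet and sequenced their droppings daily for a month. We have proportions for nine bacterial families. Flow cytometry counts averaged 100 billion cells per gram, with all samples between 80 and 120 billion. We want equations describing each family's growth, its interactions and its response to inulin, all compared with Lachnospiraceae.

Start with abundances x obeying Lotka-Volterra dynamics, with growth g, interactions A and diet effects B:

d log xᵢ/dt = gᵢ + ΣⱼAᵢⱼxⱼ + Bᵢu.

Sequencing reports p = x/N, where N is total load scaled to average one. Substitute x = Np and subtract the equation for the reference family D:

d log(pᵢ/p_D)/dt = (gᵢ − g_D) + NΣⱼ(Aᵢⱼ − A_Dj)pⱼ + (Bᵢ − B_D)u.

The usual relative fit sets N = 1. That becomes risky when the variance of N approaches or exceeds 1, a rough boundary based on little evidence. Although N multiplies only interactions, growth rates can then lose all agreement with an absolute fit, while interactions hold up fairly well and perturbation effects best.

Your counts put N between 0.8 and 1.2, so its variance is at most about 0.2² = 0.04. The usual fit is appropriate.

Smooth the proportions as (p + 0.001)/1.009. Ridge-regress daily log-ratio changes on the preceding proportions and diet indicator u, tuning separate penalties for g, A and B on held-out mice. Check that forecasts beat predicting no change, then report all three parameter classes as differences from Lachnospiraceae.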